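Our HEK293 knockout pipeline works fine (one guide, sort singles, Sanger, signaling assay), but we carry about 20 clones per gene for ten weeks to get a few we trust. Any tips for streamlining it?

The biggest saving is to edit efficiently enough to assay the pool and skip most cloning. Electroporate Cas9 RNP with two or three synthetic guides spaced within about 150 bp in an early exon shared by all isoforms. Around 20 pmol Cas9 and 60 pmol total guide per 200,000 cells is a reasonable start.

At day three, Sanger sequence the pool and analyze it with ICE. If knockout alleles exceed roughly 80 to 90%, confirm protein loss and run your signaling assay in week two or three. Compare against a safe-harbor-edited pool, and use an independent guide set or cDNA rescue to establish specificity. Pools also average out HEK293's considerable clonal variation. Freeze early, since unedited cells can take over.

Clone when residual wild-type cells would mask the result, or when you need a permanent line. Sort one or two plates from a good pool, duplicate the colonies at two to three weeks, and genotype one copy from crude lysate. Expand only three or four with no wild-type or in-frame alleles, remembering that HEK293 often has three or more copies of a locus. That should take five to six weeks.

If you prefer plasmids, use Cas9-GFP and sort the bright cells at 48 hours. Whichever route you take, make the genotyping cull before expansion, because that removes most of the culture work.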